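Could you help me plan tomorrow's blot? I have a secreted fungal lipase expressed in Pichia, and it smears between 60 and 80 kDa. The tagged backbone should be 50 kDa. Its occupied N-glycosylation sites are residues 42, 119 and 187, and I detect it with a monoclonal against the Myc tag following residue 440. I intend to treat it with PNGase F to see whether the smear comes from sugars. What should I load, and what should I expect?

Expect a detectable, sharper band near 50 kDa. PNGase F puts recognition at risk when it converts a glycosylated asparagine to aspartate within or beside the antibody's epitope. Your tag is more than 250 residues from the nearest site, so proceed normally.

Denature two equal portions, digest one according to the supplier's instructions, and incubate the other without enzyme. Run them beside a ladder and probe for Myc. Collapse of the smear supports N-glycosylation as its source. Any remaining spread could reflect incomplete digestion or O-linked sugars.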